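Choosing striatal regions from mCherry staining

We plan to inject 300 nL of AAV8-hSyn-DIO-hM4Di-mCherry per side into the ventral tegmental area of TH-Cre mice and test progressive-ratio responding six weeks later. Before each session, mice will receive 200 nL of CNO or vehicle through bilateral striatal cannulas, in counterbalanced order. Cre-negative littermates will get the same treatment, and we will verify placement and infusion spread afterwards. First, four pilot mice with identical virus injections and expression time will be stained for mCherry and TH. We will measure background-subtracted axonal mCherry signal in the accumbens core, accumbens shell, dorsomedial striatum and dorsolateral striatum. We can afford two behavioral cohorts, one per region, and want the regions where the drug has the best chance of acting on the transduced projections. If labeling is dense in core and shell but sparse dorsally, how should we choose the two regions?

In this construct mCherry is fused to hM4Di, so axonal staining reports the receptor protein in the place where you intend to deliver its ligand. That makes it a much better guide than a separately expressed fluorophore, which could fill axons that the receptor never reached. Your pilots also match the injection and the six weeks of expression, so they should represent what is available at testing.

Brightness will not translate proportionally into inhibition. It combines the number of labelled axons with the receptor content of each, and suppression of release probably levels off once a terminal has enough receptor. That would make me reluctant to rank core against shell on a small difference. It gives little reason to prefer a sparsely labelled dorsal region, especially since dense accumbens labelling is what VTA anatomy predicts. Passing fibres could contribute some signal, but both core and shell are major terminal fields.

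Nor would more CNO be likely to rescue a dorsal site. Once the available receptors are occupied, a higher concentration mainly adds off-target risk, and a larger volume reaches neighbouring tissue. Your Cre-negative littermates already test for drug effects unrelated to hM4Di. Spread between core and shell is possible even at 200 nL, but your placement and spread checks address how separately you can interpret them. Similarly, TH-Cre can label some nondopaminergic neurons, which your TH stain helps assess, and your stated target is the transduced projections in any case.

None of this guarantees a change in breakpoint, because that depends on what those projections contribute to the task, and that is what the cohorts will test. For giving the drug its best chance of acting on them, I am confident that your measurement is the appropriate one. If the pilots show the pattern you describe, go ahead with one cohort in the core and one in the shell.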